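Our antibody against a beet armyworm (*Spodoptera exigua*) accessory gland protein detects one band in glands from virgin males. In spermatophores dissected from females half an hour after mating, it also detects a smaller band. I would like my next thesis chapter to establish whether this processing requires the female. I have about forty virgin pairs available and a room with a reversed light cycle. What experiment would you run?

Once a male of this species has started a spermatophore, he will finish it even if his partner is gone. You can therefore examine one that has had little contact with her. Your dissected samples were exposed to both sexes' enzymes and cannot show whose made the cut.

1. Pair virgins in the dark phase and note when they couple.
2. At five minutes, ease them apart and take the female away.
3. Keep the male in a clean cup until his spermatophore is complete.
4. Lift it off with clean forceps, snap-freeze it and extract with protease inhibitors.
5. Blot it beside virgin male glands, virgin female tracts and natural spermatophores, matching the time since coupling where possible.

Completion time and success rate are not established, so practise on a few pairs first.

Cleavage can occur in these external spermatophores. If your smaller band appears there, it points to a male protease, although brief coupling could leave female traces. If it appears only in natural ones, a female contribution becomes plausible, provided the external specimens were fully formed.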